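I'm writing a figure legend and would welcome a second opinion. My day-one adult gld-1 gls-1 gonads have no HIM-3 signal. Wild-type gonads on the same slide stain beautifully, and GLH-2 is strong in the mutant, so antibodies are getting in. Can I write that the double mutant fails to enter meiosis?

No, because this genotype enters meiosis without detectable HIM-3. Losing RNA regulators can remove a marker without stopping the event it reports, and neither control shows that the mutant expresses HIM-3.

Stain fresh gonads with phospho-specific anti-SUN-1, anti-REC-8 and DAPI. Score entry where nucleoplasmic REC-8 falls strongly, nuclei become crescents, and nuclei past that boundary carry envelope phospho-SUN-1. Scattered stained nuclei alone could be mitotic. When the three readouts agree, count the gonad as positive regardless of HIM-3, and put that fraction and the markers in your legend.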